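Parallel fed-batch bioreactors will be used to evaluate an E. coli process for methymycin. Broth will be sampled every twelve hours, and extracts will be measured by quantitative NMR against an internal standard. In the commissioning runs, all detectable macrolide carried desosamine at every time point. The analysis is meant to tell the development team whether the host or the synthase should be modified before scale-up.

A quick reading would declare sugar supply sufficient throughout the run and blame the synthase. That assumes scaffold production is unaffected by the sugar genes, when it can fall by tens of times without any aglycone appearing.

We will therefore include reactors with a matched strain lacking those genes, using three independent cultures per strain and identical feeds. At each time point, R will be the producer's summed glycosides and aglycones divided by the control's aglycones. All concentrations will be molar and corrected for each compound's recovery.

If R stays far below one, host modification comes first. We will remove rmlC, wecDE and vioAB where present and retain rmlA and rmlB, leaving more TDP-4-keto-6-deoxy-D-glucose for desosamine. Quantification will be validated to 30 times the current titre, since a rise of tenfold or more is possible. Extra sugar gene copies and then synthase changes will follow. An R near one will favour synthase work.

Support comes from flasks and one host lineage, so each change must beat its parent on absolute methymycin titre in our reactors.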